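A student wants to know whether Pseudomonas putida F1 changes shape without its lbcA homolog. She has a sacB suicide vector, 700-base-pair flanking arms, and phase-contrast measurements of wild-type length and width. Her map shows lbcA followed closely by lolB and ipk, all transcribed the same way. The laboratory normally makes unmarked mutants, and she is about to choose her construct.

The detail that matters is that two essential genes lie directly downstream of the target.

**1. Why might the laboratory's usual allele fail?**

Keeping the reading frame preserves translational coupling, but the deletion can still remove an internal promoter or destabilize the message. If LolB or Ipk falls too low, sucrose selection returns only wild type. Sparing a few dozen terminal codons may not help.

**2. What should she build?**

She should follow the precedent in P. aeruginosa, where the in-frame allele is not recovered and aacC1 replacement works only in the operon's direction. She inserts aacC1 that way, with its promoter and without a terminator, keeping lolB's translation start signals intact. She plates on sucrose plus gentamicin, confirms loss of the vector and every intact lbcA copy, and retains the cassette.

**3. When can she attribute a shape change to lbcA?**

She can do so once lbcA alone, supplied in trans, restores normal shape. She should also compare lolB and ipk transcripts with wild type, because the precedent comes from one strain of another species and promoter rescue remains a hypothesis.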